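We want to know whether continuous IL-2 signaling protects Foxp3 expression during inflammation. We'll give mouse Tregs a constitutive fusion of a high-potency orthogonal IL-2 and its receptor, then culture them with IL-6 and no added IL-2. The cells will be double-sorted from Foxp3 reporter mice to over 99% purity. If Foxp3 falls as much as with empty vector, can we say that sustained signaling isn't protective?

Most readers will ask about contaminating conventional T cells, but your double sort makes them an unlikely explanation.

The larger gap is that you are treating a permanently attached agonist as a permanent signal. Signaling also requires a supply of receptor, and a partner that binds tightly from synthesis onward may hasten its disposal.

Whether or not that untested mechanism is right, potent tethered orthogonal IL-2 can leave mouse Tregs almost indistinguishable from starved ones. You could be comparing two starved cultures, and dismissing a signal that you never delivered.

Soluble potency can rank these fusions backwards, so validate the tool first. The evidence comes from only two variants, which makes a screen safer than simply swapping in the weakest. Pair attenuated ligands and your present one with several glycine-serine and CD25-derived linkers. Without cytokine, check phospho-STAT5 at 15–18 hours after transduction and on day three, beside fed and starved cells. Run the IL-6 experiment with a fusion that keeps signaling, maintains Bcl-2 and division, and enriches between days one and five.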